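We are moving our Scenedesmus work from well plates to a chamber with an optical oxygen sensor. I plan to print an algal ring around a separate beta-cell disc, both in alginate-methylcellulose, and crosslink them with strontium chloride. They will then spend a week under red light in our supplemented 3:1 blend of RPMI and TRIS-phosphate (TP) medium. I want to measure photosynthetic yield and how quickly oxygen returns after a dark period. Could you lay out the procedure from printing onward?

Your schedule needs five minutes in TP between the strontium bath and the chamber. Scenedesmus that goes directly from strontium into the RPMI blend fails to grow, and its photosynthetic yield becomes undetectable within four days. The fresh rings look normal, so you would have no warning while loading them. Checking the recipe offers little protection either, since hands-on experience suggests that most of its ingredients suit the algae.

1. Before printing, make TP with 0.75 g/L sodium nitrate in place of ammonium chloride. Experience at the bench is that ammonium chloride harms the mammalian cells, while beta cells tolerate the soak.
2. Print the ring and disc with a gap between them, as the same experience indicates that touching beta cells harms the algae.
3. Crosslink for ten minutes in 70 mM SrCl₂, then draw off the bath.
4. Immediately cover the constructs completely with TP and time five minutes. A 30-second rinse saves only about a fifth of normal yield. Nobody knows why the soak works, and plain buffer has not been shown to replace it.
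5. Remove the TP, load the chamber with constructs and co-culture medium, and switch on the red light.
6. Record yield and oxygen recovery through the week, including days four and seven.

Allow for a slow start when you read the traces. Soaked algae cultured alone remain viable for at least a week, but can need four to seven days to reach normal yield. They do restore oxygen after darkness, though more slowly, so a sluggish early trace is no reason to discard a ring.

The damaging transfer happens before the sensor takes its first reading, so the new chamber gives you no reason to omit this step. Put the TP and a timer beside the printer, and soak every ring before loading it.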